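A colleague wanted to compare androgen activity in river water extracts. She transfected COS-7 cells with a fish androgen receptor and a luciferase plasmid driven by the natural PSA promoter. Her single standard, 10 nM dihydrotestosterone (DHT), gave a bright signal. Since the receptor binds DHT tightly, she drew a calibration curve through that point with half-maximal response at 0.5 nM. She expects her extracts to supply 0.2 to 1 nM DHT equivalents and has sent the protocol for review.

Measure a full standard curve, on both PSA and a reporter with two hormone response elements and a TATA box, before using any extract. The promoter helps set how much hormone is needed, so binding affinity cannot supply the calibration. In COS-7 cells, PSA can be strongly induced at 10 nM DHT yet almost silent at 1 nM, where the tandem reporter responds well. Contaminated water could therefore look clean.

Run vehicle and 0.1, 0.3, 1, 2, 3, 5, 10, 30 and 100 nM DHT. Divide each signal by that reporter's vehicle signal and fit fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n), where c is concentration and the slope n is free. Choose the reporter that clearly separates 0.2 to 1 nM from vehicle, probably the tandem construct, and keep low and high standards on every plate.

Laboratories differ in what they find, and a fish receptor may shift the response. Her own standards must establish the detection limit.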